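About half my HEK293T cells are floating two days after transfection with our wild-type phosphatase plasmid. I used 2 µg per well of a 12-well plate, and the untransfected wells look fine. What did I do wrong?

You probably just used too much. A 12-well usually takes 0.5 to 1 µg of DNA, and scaling the reagent up to match 2 µg can be toxic. The next possibility is the phosphatase itself, since excess activity can disrupt adhesion or survival signalling. HEK293T cells also lift easily, so extra medium changes on the transfected wells could contribute. Untransfected wells can't distinguish these.

Repeat at about 70% confluence with 0.1, 0.3 and 1 µg of plasmid, topping each up to 1 µg with empty vector. Include reagent alone, empty vector at 1 and 2 µg, and a catalytically dead mutant if you have one. Use about 3 µg of PEI or 2 to 3 µL of lipid per µg of DNA. Coat the wells with poly-D-lysine and add warm medium gently down the wall.

If empty vector also causes floating, reduce DNA and reagent together and change the medium after six hours. If only the active phosphatase does, use the lowest detectable dose and harvest at 24 hours, or switch to an inducible vector. If both phosphatase constructs do, try fresh endotoxin-free preps and lower expression.

Before discarding this plate, stain the floaters with trypan blue. Mostly unstained cells would mean you're chasing detachment rather than death.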